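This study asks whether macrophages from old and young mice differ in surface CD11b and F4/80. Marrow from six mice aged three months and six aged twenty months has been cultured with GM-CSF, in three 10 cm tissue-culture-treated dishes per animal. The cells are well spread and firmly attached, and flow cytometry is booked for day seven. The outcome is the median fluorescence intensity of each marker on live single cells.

Sample collection. No dish will be digested at 37°C or for more than ten minutes. Warming Accutase until the cells release lowers CD11b staining, and an unequal loss between ages could create or conceal a difference despite identical handling.

After a rinse in PBS lacking calcium and magnesium, each dish will receive 4 mL of Accutase for ten minutes, entirely at room temperature. Released cells will go into cold medium containing 10% serum. The many cells still attached will be gently scraped into cold PBS and added to them. The pool will be centrifuged for ten minutes at 300 × g, washed, and stained with antibodies and a viability dye.

Validation. Because these conditions rest on few replicates, spare dishes from both ages will first be compared with a reference scraped after 15 minutes in EDTA on ice. An Accutase-to-EDTA intensity ratio below one, beyond replicate variation in matched live gates, will trigger shorter digestion or an EDTA harvest. Viability and subset proportions will also be compared, since even mild digestion can shift F4/80 and subset frequencies.

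Comparison. Log median intensities will be compared between ages, with the mouse as the unit.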